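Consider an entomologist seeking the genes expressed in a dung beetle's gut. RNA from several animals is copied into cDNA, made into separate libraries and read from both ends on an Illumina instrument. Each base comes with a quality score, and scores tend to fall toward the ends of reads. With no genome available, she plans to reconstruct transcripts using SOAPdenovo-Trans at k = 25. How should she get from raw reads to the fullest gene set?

She should correct the reads with Rcorrector, then run Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, accepting the loss of up to about a quarter of them.

The reasoning starts with the base calls. A quality score Q implies an error probability p = 10^(−Q/10). The assembler builds a graph from overlapping words of length k, and with independent errors a word is correct with probability (1 − p)^k. For k = 25, that is about 98% at Q30, 45% at Q15 and 7% at Q10. Poor tails therefore supply mostly false words, and adapters supply foreign ones. Correction repairs some errors, while cutting where a four-base window averages below Q15 removes unreliable stretches that remain.

Trimming also removes true words, so its net value depends on how well the assembler handles false ones. Trinity and Trans-ABySS cope well and gain slightly from light trimming, which makes them good defaults. SOAPdenovo-Trans at k = 25 can instead lose about half its BUSCO recovery. Graph disruption is the likely but unproven cause, and this arithmetic does not establish Q15 as the optimum.

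Three checks follow for her beetle. First, she should compare Trinity with SOAPdenovo-Trans on strictly filtered reads at k = 21 and with multiple k-mers. Either setting can reach or exceed Trinity's completeness, although the latter may sacrifice contiguity and accuracy.

Second, she should add true words by using every library. She can pool the reads, or assemble separately and then merge and cluster, and should try both and compare complete and duplicated BUSCO genes.

Third, she should run her chosen assembler under both trimming regimes, measuring BUSCO recovery, complete open reading frames and reads mapping back. If all are low, particularly with elevated GC content, she should check adapters and tighten trimming before sequencing deeper.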